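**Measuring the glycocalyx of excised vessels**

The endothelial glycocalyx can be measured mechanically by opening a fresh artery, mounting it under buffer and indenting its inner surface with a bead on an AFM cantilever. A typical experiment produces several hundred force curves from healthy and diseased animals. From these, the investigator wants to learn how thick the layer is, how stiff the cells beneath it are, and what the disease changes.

Sort the curves into covered and bare sites before interpreting any fit. Excised endothelium contains both, and a brush model mistakes a bare cell's stiffening with depth for a short brush on a stiff cell. Pooled averages, including medians, therefore understate length, overstate stiffness and disguise coverage loss as thinning.

Fit every curve provisionally, then apply a two-component Gaussian mixture to log brush length and log deep-indentation modulus. Confirm that the clusters are distinct. The long, soft one is covered. Report each animal's covered fraction separately, and calculate length from covered sites alone.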